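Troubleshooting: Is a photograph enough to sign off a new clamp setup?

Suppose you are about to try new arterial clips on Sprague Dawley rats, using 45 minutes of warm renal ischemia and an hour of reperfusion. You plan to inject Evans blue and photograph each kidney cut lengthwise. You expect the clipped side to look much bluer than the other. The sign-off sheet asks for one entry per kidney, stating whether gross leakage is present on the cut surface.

At the scale of a halved kidney, leaked Evans blue is plainly visible. The reperfused organ is dark blue throughout, while nonischemic cortex stays pale around its blue vessels. That contrast supplies the entry your sheet requires.

The dye does fail at a different task. In thin fixed sections viewed by brightfield, leaked dye goes unseen, so a count of blue tubules misses the leak and albumin immunostaining becomes the default. Your assessment involves no sections or tubule counts, so the usual procedure applies.

1. Record body weight and prepare 50 mg/kg of dye in 1 mL of saline. Dosing by weight keeps the animals comparable.

2. Deliver it into a vein roughly five minutes before removing the clip, so that the first returning blood carries dye.

3. After the hour of reflow, collect the clipped kidney and its unclipped partner. The partner has seen the same circulating dye and shows how much blue to expect without ischemia.

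4. Weigh both organs, then split each along its long axis. Photograph the cut faces in a single frame so that lighting cannot create a difference.

5. Look at the control first. Blue vessels on a pale cortical background are normal and confirm that the injection reached the circulation.

6. Look for deep blue spread across the cut face of the clipped kidney. Judge the blue itself, since retained blood also darkens tissue.

7. Work out 100 × kidney weight / body weight. A higher value on the clipped side supports the photograph, but cannot stand alone because trapped blood is heavy too.

Enter gross leakage as present for a diffusely dark blue kidney beside a pale control, and complete the sign-off from the photographs without ordering histology.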